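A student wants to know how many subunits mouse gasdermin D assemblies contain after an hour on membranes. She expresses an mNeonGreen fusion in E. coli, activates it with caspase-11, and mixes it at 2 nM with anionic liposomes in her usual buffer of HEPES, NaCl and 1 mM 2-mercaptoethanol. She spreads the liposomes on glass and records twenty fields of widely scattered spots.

Question 1. Why is fitting brightness premature?

Answer. Millimolar reductant can keep nanomolar gasdermin D from staying on membranes. Washed-away protein never enters her histogram.

Question 2. What should she do first?

Answer. She should omit reductant, including stock carryover, and count spots per area. Since laboratories report mixed results, she should run her original buffer alongside.

Question 3. Can she assume her cysteines are unmodified?

Answer. No, even bacterial preparations can be S-acylated. She should block with N-ethylmaleimide, cleave with hydroxylamine, capture freed thiols and immunoblot, including no-hydroxylamine and C192A controls.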